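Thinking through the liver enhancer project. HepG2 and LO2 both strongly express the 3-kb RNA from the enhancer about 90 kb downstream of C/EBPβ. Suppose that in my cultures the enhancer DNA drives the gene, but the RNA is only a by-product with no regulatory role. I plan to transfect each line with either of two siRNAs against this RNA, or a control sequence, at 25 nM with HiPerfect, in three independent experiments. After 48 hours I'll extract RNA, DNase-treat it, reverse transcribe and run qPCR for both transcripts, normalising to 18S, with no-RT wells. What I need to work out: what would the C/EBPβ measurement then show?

If the DNA does the regulating, destroying its RNA should leave the enhancer working, so I need to check whether the treatment could lower C/EBPβ some other way.

At 25 nM, half a millilitre holds roughly 10 trillion duplexes, or about 100 million per cell for 100,000 cells. Even tiny uptake would dwarf an enhancer RNA present at perhaps tens to hundreds of copies. Access is the likelier limit, since siRNA works best in the cytoplasm and enhancer RNAs are often nuclear. Knockdown could be partial, but my qPCR will show that. C/EBPβ mRNA turns over in roughly a few hours, so 48 hours is ample for any transcriptional change to appear.

Could the siRNAs suppress the surrounding region? Cleavage acts on the matched RNA and doesn't spread to a separate transcript 90 kb away. Small RNAs can sometimes induce local chromatin silencing, but it would have to disable the enhancer substantially with both sequences, which is unlikely for ordinary siRNAs. Seed-mediated effects on other messages are more plausible at this dose, but they would usually differ between the two siRNAs.

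I therefore expect C/EBPβ mRNA to stay at about control levels, a relative expression near 1, with both siRNAs in both lines, while the enhancer RNA falls. Provided knockdown is substantial, that fits a dispensable RNA, although it doesn't test the DNA's role. A fall with only one of two equally effective siRNAs would suggest an off-target effect.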